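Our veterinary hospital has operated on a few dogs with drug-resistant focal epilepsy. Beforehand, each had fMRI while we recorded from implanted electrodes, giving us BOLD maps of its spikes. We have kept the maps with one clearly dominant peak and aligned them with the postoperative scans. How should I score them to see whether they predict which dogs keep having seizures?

Best answer: Check every significant cluster against the cavity. Predict poor outcome only if none was removed, and compare those maps with maps whose peak was removed. Call everything between indeterminate.

Electrodes suppress nearby signal, which may make the real focus look secondary. People often do well when the peak stays but a weaker cluster goes, so counting every spared peak as failure can make about a third of those predictions wrong.

Human evidence is thin and differs between labs. Check it in your dogs by tabulating intermediate cases separately.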